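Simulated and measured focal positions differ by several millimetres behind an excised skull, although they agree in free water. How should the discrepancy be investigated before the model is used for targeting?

Check the skull's registration to the transducer first, then its assumed sound speed. Free-water agreement largely validates the source model, but says nothing about either. The direction of the error is the quickest clue: a lateral offset suggests misregistration or tilt, while an axial one suggests sound speed or thickness.

Before adjusting the model, make sure the measurement is repeatable. Degas the submerged skull under vacuum for several hours or overnight, since trapped air distorts the field, and match the simulated water temperature to the tank. Use short bursts, gate out reflections, and scan a volume in steps of about a quarter wavelength. Compare the centroids of the half-maximum intensity regions as well as the peaks, because the maximum can jump millimetres along an elongated focus. Then remount the skull and repeat three times to establish your uncertainty.

For registration, CT the skull in a rigid frame with at least four non-coplanar fiducials, and check the error on an extra marker excluded from the fit. Confirm voxel spacing and axis orientation. Perturb the simulated pose by 1 to 2 mm and 1 to 2 degrees to see whether that reproduces the offset.

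Next, vary bone sound speed by 10 to 20% and try different segmentation thresholds, checking thickness with callipers. Use at least six grid points per wavelength and refine until the focus stops moving. If the error grows with incidence angle, particularly beyond about 20 degrees, try an elastic solver that includes shear waves. If the cause remains unclear, substitute a plastic shell of known shape and measured sound speed. Agreement there points to your bone model.

Finally, freeze the parameters and validate on positions and skulls you didn't tune on, against a tolerance set beforehand, such as 1 mm laterally and 2 to 3 mm axially if the target allows. If it still fails, use near-normal entry paths and confirm targeting independently, for example with MR acoustic radiation force imaging.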